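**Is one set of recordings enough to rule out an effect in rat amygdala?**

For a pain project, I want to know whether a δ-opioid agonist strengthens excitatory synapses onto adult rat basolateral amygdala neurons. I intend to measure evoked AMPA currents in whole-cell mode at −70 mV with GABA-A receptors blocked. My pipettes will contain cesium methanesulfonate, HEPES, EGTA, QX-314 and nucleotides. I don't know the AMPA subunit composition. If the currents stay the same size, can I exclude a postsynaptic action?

**Best answer**

Your pipette recipe has no spermine, and whole-cell recording washes out the cell's own small molecules. In mouse CA1 pyramidal neurons, that omission lets AMPA currents climb to a plateau, even at −70 mV, and hides their enhancement by the δ agonist SNC-80. With spermine supplied, the enhancement is there even when GABA-A receptors are blocked.

This is known mainly from juvenile mouse slices, and labs don't all get the same results. In rat amygdala it is a risk to check, and checking is cheap.

Split your internal into two lots and put 100 µM spermine in one. Alternate them from cell to cell, leaving the GABA-A blocker in throughout. Start stimulating as soon as you break in, since a settling period would conceal any early growth. Compare the first half minute with minutes 10–15, then add your agonist.

A negative result with your present recipe alone won't exclude a postsynaptic action. If only the spermine cells respond, adopt that internal and redo any negative experiments run without it.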